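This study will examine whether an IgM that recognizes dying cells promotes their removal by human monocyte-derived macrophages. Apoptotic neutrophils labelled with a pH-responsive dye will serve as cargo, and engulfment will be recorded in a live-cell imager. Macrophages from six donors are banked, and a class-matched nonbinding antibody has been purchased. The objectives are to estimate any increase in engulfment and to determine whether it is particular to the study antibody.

**Primary comparison.** Increased engulfment will be judged against vehicle, with the nonbinding IgM used separately to assess specificity. A control IgM that depresses uptake would otherwise make an inactive antibody appear effective. Evidence for such suppression is sparse and concerns microglia fed myelin, so its presence here will be measured and no fixed correction applied.

**Layout.** Each plate will carry study antibody (T), nonbinding IgM (C) and vehicle (V), all with macrophages and cargo. Buffers will be identical and free of preservatives. Both antibodies will be tested at 20 and 80 µg/mL, with 0.5% non-heat-inactivated serum supplying complement.

**Estimation.** Images will be acquired at two-hour intervals through 24 hours. The outcome will be the area under the background-subtracted curve, averaged over replicate wells. T/V, C/V and T/C will be computed by donor and dose. For each, the 95% interval will be exp(m ± 2.571 × s/√6), where m and s are the mean and standard deviation of the natural log ratios. Each antibody's dose slope, normalized to vehicle, will be tested against zero.

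**Decision rules.** Stimulation requires a lower limit above 1 for T/V. Specific stimulation additionally requires a lower limit above 1 for T/C. Where only T/C qualifies, stimulation will be declared unproven and C/V examined for suppression. All three ratios will be published.

**Supporting checks.** Any departure of C from V will prompt testing of another nonbinding IgM. Enhancement will be retested with cargo that the antibody does not bind and under Fc blockade, to assess target and receptor dependence. Cytochalasin D will verify internalization only, because it also blocks basal engulfment. Uptake will be confirmed by measuring a cargo-specific protein in lysates of washed macrophages. Both controls will be retained, and C/V will be estimated separately for every assay and incubation time.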